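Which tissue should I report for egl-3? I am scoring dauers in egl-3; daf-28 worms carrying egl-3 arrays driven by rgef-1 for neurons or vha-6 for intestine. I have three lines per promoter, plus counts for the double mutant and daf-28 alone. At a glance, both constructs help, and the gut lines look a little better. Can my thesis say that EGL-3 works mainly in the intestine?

So far, you can say only that intestinal expression is sufficient. In this assay, gut-made convertase can match or beat neuronal enzyme although its key substrates are detected only in neurons. Secretion is a possible explanation, and overexpression may contribute.

The deciding experiment is to remove endogenous egl-3 from gut and from neurons separately in the daf-28 background. See which removal raises dauer frequency, and back it up with single-copy rescue.

Meanwhile, add a muscle line. Muscle has no native EGL-3, so improvement there points to action from afar, provided the promoter is specific. Check that by rescuing a cell-bound component such as the insulin receptor. Score each line against its non-transgenic siblings and calculate (M − T)/(M − B), with M the double-mutant dauer frequency, T the transgenic frequency and B that of daf-28 alone. Measure expression before calling either tissue better.

Distant rescue is sparsely documented, and labs' results conflict for unknown reasons. Other egl-3 phenotypes can be fully rescued from specific neurons while gut fails, so repeat these checks for each new readout.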